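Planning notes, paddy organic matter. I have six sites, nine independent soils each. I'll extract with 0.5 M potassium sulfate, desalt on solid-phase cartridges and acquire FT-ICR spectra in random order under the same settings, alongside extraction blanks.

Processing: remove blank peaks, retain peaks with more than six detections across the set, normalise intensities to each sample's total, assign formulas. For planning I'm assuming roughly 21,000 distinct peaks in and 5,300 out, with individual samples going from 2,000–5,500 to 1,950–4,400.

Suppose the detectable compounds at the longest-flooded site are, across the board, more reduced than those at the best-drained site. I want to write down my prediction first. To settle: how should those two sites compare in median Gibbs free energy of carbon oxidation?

Let's start with how a formula becomes an energy. From its elemental composition we calculate the nominal oxidation state of carbon, NOSC, and then use the standard relation ΔG = 60.3 − 28.5 × NOSC, in kJ per mole of carbon. More reduced carbon has a lower NOSC, so its oxidation half-reaction has a more positive ΔG. For illustration, a NOSC of 0 gives about 60, while −0.5 gives about 75.

Could the detection filter erase that contrast? Going from 21,000 peaks to 5,300 looks severe, but individual samples lose far less, roughly 3% at the low end and 20% at the high end. We are mostly removing sporadic peaks. With nine soils per site, even a compound unique to one site survives if it appears in seven of them. To reverse the ranking, the discarded minority would have to carry the whole difference, which conflicts with a shift across the board. Normalising to total intensity cannot move a sample's median either, because it scales every peak equally.

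We should also ask about selectivity. Salt extraction, cartridge retention and ionisation each favour part of the organic matter, and small polar acids are largely lost. That limits what we can say about whole-soil carbon, but our supposition already concerns the detectable compounds, so it leaves this comparison intact.

We can write down that the longest-flooded site will have the higher, more positive median Gibbs free energy of carbon oxidation, meaning that its detected carbon is thermodynamically less favourable to oxidise than that of the best-drained site. The gap should be about 2.85 kJ per mole of carbon for each 0.1 difference in median NOSC. We calculate one median per soil and compare the nine values from each site.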